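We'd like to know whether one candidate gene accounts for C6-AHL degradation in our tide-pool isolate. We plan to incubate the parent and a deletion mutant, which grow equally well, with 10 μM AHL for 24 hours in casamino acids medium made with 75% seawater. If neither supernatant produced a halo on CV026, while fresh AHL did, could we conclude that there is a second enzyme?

A growth defect is the standard objection to a mutant comparison, but your strains grow alike. My concern is that you would be comparing two readings of zero. If the background alone can exhaust a signal, removing the real activity changes nothing visible.

Your background can do that. This seawater medium can extinguish the CV026 response to that dose without any cells, through a mechanism nobody has pinned down. A completely inactive mutant would then match its parent, and you would go hunting for an enzyme that needn't exist.

So no, not from that design. Grow both strains as planned, then wash equal amounts of cells and suspend each in 0.5 mL of phosphate-buffered saline with 10 μM AHL. Shake overnight at 30°C beside a cell-free tube, and verify that the pH ends below 7.5. If the gene accounts for the activity, the mutant should be as purple as that control, while the parent's halo shrinks or disappears.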